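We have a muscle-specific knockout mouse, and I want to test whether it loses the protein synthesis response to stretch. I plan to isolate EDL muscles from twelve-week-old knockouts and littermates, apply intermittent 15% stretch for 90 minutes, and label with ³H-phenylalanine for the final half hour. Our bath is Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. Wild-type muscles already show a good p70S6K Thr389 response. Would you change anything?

I would run everything, from preincubation through labeling, in high-glucose DMEM. In your present buffer, even wild-type EDL may phosphorylate p70S6K without making measurably more protein, leaving no response for the knockout to lose. Your Thr389 result cannot rule that out.

Begin with wild-type muscles in DMEM, refreshed every 30 minutes, and verify that stretch lifts phenylalanine incorporation above resting values. That check matters because the medium recommendation rests on limited evidence. Then compare genotypes, each against its own resting controls, and collect new signaling data in DMEM too.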